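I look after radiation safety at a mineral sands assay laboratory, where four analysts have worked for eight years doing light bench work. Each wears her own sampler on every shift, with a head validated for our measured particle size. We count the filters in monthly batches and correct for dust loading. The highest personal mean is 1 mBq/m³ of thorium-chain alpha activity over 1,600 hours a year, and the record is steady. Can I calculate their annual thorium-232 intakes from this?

Yes, calculate them directly from the filters. Air records need checking against urine or lung measurements when substantial exposures are assigned from job averages, especially with poorly captured coarse dust or heavy exertion. Your analysts each have a complete personal record from a suitable sampler, so nobody's intake is being inferred from a colleague's or from a sampler that misses the dust.

Multiply each analyst's arithmetic mean concentration by her hours and the light-work breathing rate, then divide by six, assuming the chain is in equilibrium. For the highest, that is 0.001 Bq/m³ × 1,600 h × 1.2 m³/h ÷ 6, or 0.32 Bq of thorium-232 a year.

This is about 0.001 Bq/day. After several years it would give roughly 0.0002 mBq/day in urine and 0.02 Bq in the lungs, both well below detection limits, so bioassay would add nothing. Report the four intakes as calculated, with no extra multiplier, and continue your present sampling.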